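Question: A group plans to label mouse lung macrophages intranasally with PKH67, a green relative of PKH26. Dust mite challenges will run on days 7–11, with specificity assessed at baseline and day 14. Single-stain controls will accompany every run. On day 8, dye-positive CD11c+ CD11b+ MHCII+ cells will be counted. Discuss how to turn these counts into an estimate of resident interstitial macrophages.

Model answer: Spectral spillover is the familiar worry with a bright dye, but the single-stain controls allow compensation. The weaker assumption is that validation at quiet times applies in mid-response. Populations can arise and disappear between observations. In dog stem cell cultures, for instance, blood progenitors present on day seven can be absent two days later, for reasons not established, so a later harvest misses them.

The population at risk of being missed here is labeled dendritic cells. With PKH26, they appear transiently during challenge, possibly by engulfing labeled cells, while monocytes and granulocytes stay negative. PKH67 may behave similarly, though this needs checking. Dendritic cells share all three chosen markers, so any uptake would push the estimate upward.

The group should test specificity in the allergen-exposed day 8 mice themselves, and preferably again on day 11 or 12, against labeled saline and undyed exposed controls. Adding CD64 and MerTK lets them separate dendritic cells before inspecting dye. They should report labeled counts and fractions for each population. Since intranasal labeling can reach the interstitial gate from the outset, they should measure that starting fraction and interpret the corrected day 8 counts against it.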